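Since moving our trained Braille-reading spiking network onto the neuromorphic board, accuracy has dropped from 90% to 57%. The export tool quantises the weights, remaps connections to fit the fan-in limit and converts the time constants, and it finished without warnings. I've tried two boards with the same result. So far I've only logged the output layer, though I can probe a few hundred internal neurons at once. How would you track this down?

I'd apply the three export steps one at a time in your simulator and see which reproduces the drop. Two boards agreeing points to the conversion, and all three steps can lose accuracy without a warning. Use the exported values, and test the steps together too.

My order of suspicion would be:

- The time constants were rounded, clipped or converted for the wrong time step, which hurts a temporal task like Braille. Compare one neuron's decay on the board and in simulation, then correct the scaling or retrain with supported values.
- Quantisation zeroed small weights or clipped large ones. Compare weight histograms, then rescale weights and thresholds together per layer, or fine-tune with quantisation in the loop.
- Remapping dropped connections or added relay delays. Compare each neuron's inputs before and after, and retrain within the fan-in limit if needed.

If the converted simulation still scores near 90%, replay about 20 identical samples through it and the board, including some failures. Probe the inputs and first hidden layer, then move downstream until spike counts or timing clearly diverge. Check input binning, the reset rule, state clearing between samples and dropped spikes there. Include the highest fan-in neurons, since errors concentrated in those implicate remapping.

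If no single fix recovers the accuracy, fine-tune with all the board's constraints simulated, or refit the readout on hidden spikes recorded from the board.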